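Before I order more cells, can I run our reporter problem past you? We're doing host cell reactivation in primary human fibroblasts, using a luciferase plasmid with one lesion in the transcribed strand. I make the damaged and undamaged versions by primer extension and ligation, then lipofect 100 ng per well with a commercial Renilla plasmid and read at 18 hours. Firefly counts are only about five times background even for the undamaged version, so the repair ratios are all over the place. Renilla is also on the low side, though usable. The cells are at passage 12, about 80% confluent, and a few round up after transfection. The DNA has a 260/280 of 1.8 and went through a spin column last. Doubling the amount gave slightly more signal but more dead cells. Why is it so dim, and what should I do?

I'd hold off on ordering cells. My best bet is poor delivery, since primary fibroblasts lipofect badly and even your commercial Renilla is low. Passage 12 is usually fine if they are still dividing well.

The homemade DNA probably adds to that. Primer extension gives relaxed circles, often mixed with nicked, gapped and single-stranded material that counts toward your 100 ng but may express poorly. It can also carry endotoxin from the bacterial or phage preparation, which an ordinary spin column may leave behind and 260/280 won't reveal.

One plate should separate these. Compare your undamaged construct with an endotoxin-free, supercoiled prep of the parent, each with Renilla, and include Renilla with carrier DNA, a GFP plasmid and lipid alone. Repeat in HEK293 or HeLa cells if you have them. If the parent is also dim in fibroblasts and few cells turn green, fix delivery. If only your construct is dim in both lines, fix the DNA. If it also lowers Renilla and rounds the cells, suspect a contaminant.

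For delivery, I'd switch to nucleofection with the supplier's fibroblast program, starting around 100,000 to 200,000 cells and 200 to 400 ng per small cuvette. If you must lipofect, try 2 to 4 microliters of reagent per microgram, omit antibiotics, and change the medium after 4 to 6 hours. More DNA will mostly add toxicity.

For the DNA, check the closed circular fraction on an ethidium gel, remove incomplete products with T5 exonuclease, and finish with endotoxin removal. Gyrase treatment is worth trying if clean circles still lag behind the parent. Treat both versions identically, and confirm that the lesion survives.

Also lyse in the smallest practical volume, use fresh substrate and white plates, and compare 18, 24 and 40 hours. Aim for an undamaged signal at least 100 times background so that the damaged one is measurable. If you can't get there, move to NanoLuc, or to a fluorescent reporter read by flow cytometry.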